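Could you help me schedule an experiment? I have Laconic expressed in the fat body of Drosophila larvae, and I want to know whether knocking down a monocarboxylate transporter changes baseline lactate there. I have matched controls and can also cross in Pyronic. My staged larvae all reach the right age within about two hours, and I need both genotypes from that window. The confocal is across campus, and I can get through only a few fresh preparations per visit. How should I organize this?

Try fixing the tissue at your bench. Carrying fresh preparations across campus lets metabolism drift and spreads sampling beyond your window. You might expect fixation to erase the signal, but in adult fly mushroom bodies, Laconic and Pyronic still report relative resting differences after brief cold fixation, possibly because sensor conformation is preserved. That evidence is narrow and does not cover fat body, so validation comes first.

1. Bathe fresh Laconic fat bodies in 40 mM lactate or PBS alone, then process them by steps 3 to 5. Lactate should lower YFP/CFP. Use the shift and the scatter between larvae to choose your sample size. If there is no shift, a null result would mean nothing, and you should work live.
2. Once the pilot works, dissect knockdown and control larvae in PBS, alternating genotypes and keeping the wait before fixation short and equal.
3. Fix in ice-cold 4% paraformaldehyde. Choose one duration between 30 and 45 minutes and use it throughout.
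4. Rinse and mount everything in the same medium. If slides must wait overnight, keep them dark at 4°C alongside lactate and PBS controls, since storage life is unknown.
5. Image the sensor's own fluorescence, exciting near 458 nm and collecting donor and acceptor emission. Correct background by linear unmixing, which matters in autofluorescent fat body.
6. Calculate R = YFP/CFP for the same anatomical region in every animal, and compare genotypes using one value per larva. Binding reduces FRET, so higher R means less lactate.
7. If possible, measure a sensor-expressing region where the transporter is scarce. It should not change.
8. Repeat with Pyronic in separate larvae. Opposite shifts would argue against an artifact of the shared fluorophores, although a transporter knockdown need not produce them.

Report the direction of any difference. Absolute concentrations are beyond this procedure, and transport rates require live recordings.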